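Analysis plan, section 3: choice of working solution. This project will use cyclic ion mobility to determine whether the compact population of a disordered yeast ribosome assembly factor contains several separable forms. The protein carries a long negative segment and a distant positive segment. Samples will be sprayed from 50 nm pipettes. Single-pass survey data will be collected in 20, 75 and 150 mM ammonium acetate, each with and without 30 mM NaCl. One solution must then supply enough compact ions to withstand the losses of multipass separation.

Solutions will be ranked by I = ½Σcᵢzᵢ², counting ammonium and acetate. The lowest, 20 mM without NaCl, will be the default. Added ions screen attraction between the segments, shifting the spray towards higher charge and extended shapes. We will not rely on sodium adducts for compaction, since solution expansion should dominate. Because supporting evidence is limited, we will verify the ranking at fixed, gentle settings. Each charge state's area-normalised distribution will be weighted by its intensity share and summed, and compact fractions will be compared across replicates before multipass work begins.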